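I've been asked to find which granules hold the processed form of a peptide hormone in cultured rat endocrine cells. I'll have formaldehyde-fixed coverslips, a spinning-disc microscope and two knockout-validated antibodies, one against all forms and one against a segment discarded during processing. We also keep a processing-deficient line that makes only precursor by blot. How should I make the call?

Off-target staining is the obvious worry, but the knockout validation covers that.

What bothers me is that my only evidence for processing would be an antibody staying away. Antibodies also stay away from sites that are packed against something else. Some bind single HIV envelope subunits yet miss the closed assembly, probably because neighbouring subunits block them.

My precursor's segment might be similarly enclosed in a crowded granule. I would then call that granule processed and underestimate the stored precursor. I don't know that this happens with our hormone, so I need to see what uncut protein looks like.

I'll recheck the deficient line on a reducing blot, then stain and image both lines identically, three independent cultures each. If total-only granules appear just where processing occurs, I'll seek confirmation by blotting isolated granules. If the deficient line has them too, I'll record that the segment is undetectable and leave the form open.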